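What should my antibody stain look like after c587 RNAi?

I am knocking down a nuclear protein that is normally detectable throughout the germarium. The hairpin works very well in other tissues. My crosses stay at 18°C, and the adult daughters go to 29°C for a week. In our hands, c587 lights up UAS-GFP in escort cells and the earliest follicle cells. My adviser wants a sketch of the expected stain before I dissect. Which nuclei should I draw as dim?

Best answer: Draw escort nuclei as strongly depleted, early follicle nuclei as depleted, and cap nuclei as reduced or possibly undetectable. Leave germ cells unchanged, and label the terminal filament "presumably retained, unverified."

Tracing the GFP pattern would miss the cap cells. The likely explanation is that silencing takes less Gal4 activity than visible fluorescence does. Knockdown in larval precursors may contribute as well, and keeping the cross at 18°C does not guarantee protection.

To test your sketch, stain knockdowns and controls raised on exactly your schedule. PZ1444 will label cap and escort cells independently of Gal4, and you can separate them by shape and location. For each type, divide background-subtracted knockdown signal by background-subtracted control signal. Cap cells may be dimmer to begin with, so compare them only with other cap cells, and judge staining quality from germ cells. Include unshifted females and another hairpin.

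This prediction rests on qualitative observations of few proteins, so do not put a percentage on it. A long-lived protein could remain in cap cells.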